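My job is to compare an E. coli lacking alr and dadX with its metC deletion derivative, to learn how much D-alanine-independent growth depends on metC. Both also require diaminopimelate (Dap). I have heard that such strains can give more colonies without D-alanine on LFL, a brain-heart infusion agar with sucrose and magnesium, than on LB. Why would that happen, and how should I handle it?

The effect is real in some strains, at about tenfold, but its cause hasn't been settled. Perhaps sucrose and magnesium preserve fragile cells that would rupture on LB. Perhaps the infusion brings in a little D-alanine or other nutrients. Extra colonies therefore wouldn't prove that I had found another biosynthetic route.

What matters more is that the medium can change my conclusion. There is a strain without alr and dadX in which losing metC greatly lowers escape on LB but brings no evident gain on LFL, though some gain remains possible. With LB only, I could overstate how fully the deletion shuts off escape.

So both mutants go on both agars. For LFL, I'll autoclave 75.2 g/L brain-heart infusion plus 20 g/L agar in one bottle and 200 g/L sucrose plus 10 mM MgSO4 in another, then blend them one to one. Each agar needs plates with both, either and neither of 200 µg/mL D-alanine and 50 µg/mL Dap.

I'll wash independent stationary-phase cultures, spread measured dilutions, and keep the plates at 37°C until the tallies hold steady. Then I'll transfer several colonies to identical selective plates and to fully supplemented ones, and wait for slow growth. Anything that grows again under selection is an escapee on that medium, even if I can't explain it. Anything that needs the fully supplemented plate was residual growth and comes out of the tally.

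Each frequency will be the confirmed selective count over the same agar's fully supplemented count, scaled for dilution. For empty plates, I'll write three divided by the viable cells plated as the 95% upper limit.

Any verdict on metC as a safeguard will wait for a persistence test where the strain would be used. For this comparison, I'll present the media side by side and describe each mutant's tightness by its higher confirmed frequency.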